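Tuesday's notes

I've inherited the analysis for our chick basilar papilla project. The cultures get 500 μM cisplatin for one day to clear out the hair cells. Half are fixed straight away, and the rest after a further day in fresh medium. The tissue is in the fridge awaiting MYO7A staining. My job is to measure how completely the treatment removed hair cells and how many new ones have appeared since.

Normally I would subtract the first MYO7A count from the second and call the difference regeneration, but that assumes unstained cells were gone. In neonatal mouse cochlea, this exposure can hide intact hair cells, probably by stalling protein production, and their staining recovers within a drug-free day. I could end up calling old cells new.

I don't know that chick tissue does this, and birds really do regenerate hair cells, so I need an independent count. I'll include phalloidin, a nuclear stain, and cleaved caspase-3. Any cuticular plate or bundle with a sound nucleus underneath counts as present, however dark its MYO7A channel. Empty places count as missing, while caspase signal or a broken nucleus means dying. I'll reslice the stacks to exclude supporting cells, compare equal areas at matching positions, and log brightness separately.

I also need untreated cultures to confirm that both counts agree. If the mosaic is already full at the first fixation and only brightness changes afterward, I'll report marker recovery. If it is empty, the ablation worked.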